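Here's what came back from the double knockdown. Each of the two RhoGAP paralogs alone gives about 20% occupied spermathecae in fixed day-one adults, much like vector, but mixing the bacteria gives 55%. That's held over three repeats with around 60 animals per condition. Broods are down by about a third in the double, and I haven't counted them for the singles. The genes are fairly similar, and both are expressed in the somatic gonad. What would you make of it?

It looks like real redundancy, with either paralog sufficient for normal occupancy. Two independent effects wouldn't predict 55% when both singles sit at baseline, especially as mixing halves each dose. Excess RHO-1 activity is my best guess at the mechanism.

- Confirm with a deletion of each gene plus RNAi against the other, or a double mutant. Check the inserts for shared sequence, since either could also hit its paralog.
- Film about ten transits per condition, because occupancy can't distinguish a weak squeeze from a valve that stays shut. Include the singles, since a knockdown with normal counts can still fail transits when immobilized, possibly because crawling helps expel embryos.
- Count broods for all four conditions together, diluting the singles 1:1 with vector. Until then, the drop could belong to one gene.

If that holds, try suppressing the trapping with mild rho-1 knockdown, keeping the paralog doses constant.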